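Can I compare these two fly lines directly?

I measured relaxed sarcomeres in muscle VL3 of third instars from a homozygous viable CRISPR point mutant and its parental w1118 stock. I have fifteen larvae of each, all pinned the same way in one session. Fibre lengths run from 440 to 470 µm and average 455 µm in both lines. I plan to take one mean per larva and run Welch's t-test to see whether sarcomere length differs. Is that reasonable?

Yes, go ahead. Average the fibres within each larva, run Welch's test on the fifteen values per line, and report the difference with its confidence interval.

A direct comparison misleads when one genotype yields smaller animals. Sarcomeres lengthen with growth even within the third instar, so smaller larvae can seem to have a sarcomere defect. People then have to restrict the analysis to one muscle in a shared range of fibre lengths, such as 400–500 µm. Labs differ in what they find about this relationship, and a quick scatter plot will show whether your larvae follow it.

Either way, your fibres already have the same mean and the same narrow range. The bias is approximately the slope multiplied by the gap in mean fibre length, and your gap is zero, so there is nothing to exclude or adjust. Your parental control also lacks Tubby, a marker that shortens sarcomeres.

If you find a difference and later pursue its mechanism, look at crawling, since muscles that contract less can develop longer sarcomeres. Your planned test answers the present question.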